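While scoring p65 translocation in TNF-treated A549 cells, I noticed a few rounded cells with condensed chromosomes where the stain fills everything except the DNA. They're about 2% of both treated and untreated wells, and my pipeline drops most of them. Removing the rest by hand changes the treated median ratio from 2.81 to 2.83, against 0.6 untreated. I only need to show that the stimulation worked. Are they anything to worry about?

No, those are normal mitotic cells. Once the nuclear envelope breaks down, p65 spreads throughout the cell but stays largely excluded from the condensed chromosomes. About 2% is ordinary for growing A549 cells, and you see the same share with and without TNF.

They have no meaningful nuclear to cytoplasmic ratio, so your pipeline is right to drop them, and the few it misses aren't worth removing by hand. Keep the automated result and mention in the methods that most mitotic cells were filtered out. A median of 2.81 against 0.6 clearly shows that the stimulation worked.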